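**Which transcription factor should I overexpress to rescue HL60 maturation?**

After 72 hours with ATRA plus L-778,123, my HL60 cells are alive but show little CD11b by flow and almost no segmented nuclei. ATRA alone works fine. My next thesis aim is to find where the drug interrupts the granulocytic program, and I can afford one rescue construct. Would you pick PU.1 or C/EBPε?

**Best answer:** Hold the order, because the program may need no rescuing. Left in the medium, L-778,123 suppresses both of your readouts in cells that are still differentiating. First measure ITGAM, ITGB2 and JAML mRNA at 72 hours. Strong induction over untreated and inhibitor-only cells, patterned like ATRA alone, means the program is active. Back this up with 24 hours of 5 µM ATRA, with and without drug, followed by fresh medium. Surface markers and respiratory burst should emerge despite unlobulated nuclei. Buy a construct only if those transcripts fail to rise in viable cells.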